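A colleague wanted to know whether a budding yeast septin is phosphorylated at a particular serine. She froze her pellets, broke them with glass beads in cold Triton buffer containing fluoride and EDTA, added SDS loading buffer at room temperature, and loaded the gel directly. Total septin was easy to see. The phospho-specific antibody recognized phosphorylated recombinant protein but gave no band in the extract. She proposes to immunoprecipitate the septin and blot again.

She should go ahead with the immunoprecipitation. The phosphorylated form may be too scarce to see in whole extract, and enrichment will put much more of the septin in one lane.

A blank like this calls for a different first step when cells have been heated in SDS. That preparation can erase the signal at some sites while sparing total protein, so it needs comparing with unheated bead lysis. Her cells were already broken cold with beads, and the sample reached the gel without being heated. Hot extraction cannot explain her result.

She should keep fluoride and EDTA in the binding and wash buffers and work quickly on ice, since phosphatases can remain active in native lysate. She can then run input, unbound material and eluate, probing each with both antibodies. The total signal will show whether enrichment worked.

Any new band should disappear after phosphatase treatment and be missing from a serine-to-alanine mutant, provided that strain is viable. If the eluate is also blank, she should report the phosphorylation as undetected and consider other growth conditions.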